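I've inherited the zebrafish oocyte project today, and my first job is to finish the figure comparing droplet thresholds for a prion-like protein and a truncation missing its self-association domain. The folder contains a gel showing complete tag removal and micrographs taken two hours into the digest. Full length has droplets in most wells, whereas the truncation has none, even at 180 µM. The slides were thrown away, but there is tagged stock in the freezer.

Can I plot "above 180 µM"? No, because a weak construct like this might stay clear for 10–12 hours after cutting and still condense at those very concentrations. Its threshold is simply unknown. I'll set up both dilution series this evening, seal them as the protease goes in, and leave them at constant temperature for at least 12 hours before imaging them side by side. That wait is only a rule of thumb, so I'll return at 24 hours. If the boundary is still dropping, I'll postpone the comparison for both.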